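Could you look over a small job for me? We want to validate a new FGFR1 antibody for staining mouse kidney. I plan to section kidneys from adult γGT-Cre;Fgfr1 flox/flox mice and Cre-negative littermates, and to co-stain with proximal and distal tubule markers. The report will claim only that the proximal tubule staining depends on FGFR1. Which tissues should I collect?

The usual approach is to examine the kidney alone, and its flaw is that it overlooks the spine. That matters when growth or bone changes are credited to the kidney, because these knockouts often have tail and vertebral malformations of unknown cause and, on slim evidence, an excision signal in spine despite negative long bone. Your claim, however, concerns only kidney staining, and no spinal result could change it. Confirm renal excision, stain both genotypes together, and compare marker-positive proximal tubules under identical imaging settings. Collect the kidneys and go ahead.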